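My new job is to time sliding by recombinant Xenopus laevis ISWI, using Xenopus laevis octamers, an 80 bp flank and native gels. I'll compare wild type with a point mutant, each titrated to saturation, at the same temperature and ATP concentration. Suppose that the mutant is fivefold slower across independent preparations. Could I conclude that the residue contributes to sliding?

Weaker binding by the mutant wouldn't explain it, since both proteins will be saturating.

I'm also using the field's default substrate, and defaults can distort an enzyme's behaviour when they come from a distant species, probably by favouring its ground state. Yeast INO80 runs about 45-fold slower on these octamers and its nucleotide response is hidden, which is why it needs yeast H2A, H2B and H3.

But that requires a species mismatch, and I have none. My remodeler and all four histones come from the same frog.

Matching histones to enzyme therefore means using the Xenopus octamers as planned. I'll fit single-turnover curves and compare the rate constants. A reproducible fivefold drop would support a contribution from that residue to sliding in this assay.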